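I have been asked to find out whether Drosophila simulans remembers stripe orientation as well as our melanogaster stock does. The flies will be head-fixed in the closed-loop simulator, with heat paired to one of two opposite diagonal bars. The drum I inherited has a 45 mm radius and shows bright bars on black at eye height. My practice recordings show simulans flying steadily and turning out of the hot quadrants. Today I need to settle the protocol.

Before comparing species, I should raise those bars. On black, melanogaster can discriminate eye-level patterns and escape the heat, yet show almost no memory afterward. My practice recordings therefore do not validate this drum, and poor scores in both species could hide a real difference.

I will start with centers at +20°, which is 45 × tan(20°), or about 16 mm above the eye. I will level every head under a scaled eyepiece, holding the clamp as it sits in the rig, because upward pitch subtracts from frontal retinal elevation.

That angle is provisional. The evidence for an orientation optimum is weak even in melanogaster, and it may not carry over to simulans. I will therefore pilot both species from −20° to +30° in 10° steps, with separate flies at each height. My criterion will be (safe time − punished time)/total time with the heat off. After comparing heights with a Kruskal-Wallis test, I will confirm the choice in fresh flies. Only then will I interpret a species difference.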